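Seeing treated and untreated mouse mothers bury equally few marbles, a hasty reader would declare an anxiety drug useless. But mothers with pups scarcely bury anything, so no decrease could show. Baselines and doses taken from females that have never bred do not transfer to them. A pilot, however careful, describes the class on which it was run.

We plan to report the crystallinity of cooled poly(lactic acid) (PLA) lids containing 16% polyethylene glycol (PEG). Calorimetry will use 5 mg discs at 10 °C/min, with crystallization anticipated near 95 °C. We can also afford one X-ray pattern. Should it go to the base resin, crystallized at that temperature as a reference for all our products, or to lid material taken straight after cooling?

The first option calibrates on a convenient substitute, and so makes the real subject seem to share its traits. The base resin corresponds to the mouse that has never bred. It would show α′ crystals, apparently confirming the rule that α′ forms below 100 °C. Yet PEG shifts formation of α downward. Using α′'s 81 J/g in place of α's 106 J/g would report lids of 30% crystallinity as 39%.

Examine the lid material. Its cooling peak cannot identify the form, and an exotherm before melting shows only that α′ existed by then. In such blends, as much as ten percentage points can develop during reheating with no separate peak. The pattern should show α, although that is inferred from a nearby composition. If it does, calculate cooling with the α enthalpy per gram of PLA. Treat reheating as a separate step, stating the assumption that its gains are α′.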